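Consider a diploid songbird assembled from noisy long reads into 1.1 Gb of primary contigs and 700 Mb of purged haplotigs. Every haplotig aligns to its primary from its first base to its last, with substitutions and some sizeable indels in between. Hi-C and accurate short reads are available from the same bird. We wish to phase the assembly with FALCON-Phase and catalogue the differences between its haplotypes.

A haplotig represents the alternative copy of a region, and it aligns wherever the two copies share sequence. Let its length be L, and let its outermost matches begin at s and end at e, counting from zero. Default placement retains e − s bases, so the amount discarded is

D = L − (e − s) = s + (L − e).

Only the ends contribute. When haplotigs terminate in haplotype-specific sequence, the sum of D can reach tens of megabases, and placement should be edited to report zero and L.

For this bird, the alignments already give s = 0 and e = L. Hence D = 0. The internal indels lie within the retained span, and the edit would change nothing.

We therefore place and mince with the defaults, map the Hi-C reads and phase. As routine checks, we reconcile output length with input and compare Merqury completeness before and after, pooling both phases. We scaffold the pseudohaplotypes. Because these repeat primary sequence wherever haplotigs are lacking, we build the catalogue by aligning unzip-style haplotigs to the phased primaries.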